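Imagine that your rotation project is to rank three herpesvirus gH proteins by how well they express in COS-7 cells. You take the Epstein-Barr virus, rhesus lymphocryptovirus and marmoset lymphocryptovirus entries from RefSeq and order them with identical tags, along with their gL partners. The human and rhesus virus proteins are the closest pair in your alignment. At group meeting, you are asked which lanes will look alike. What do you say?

Most of you would pick the closest pair. But you should expect that rhesus lane to be far weaker than the EBV lane, and the reason lies in the file you downloaded. Near position 614, it contains what is probably an assembly mistake. There is no premature stop to warn you, just one extra residue and a few altered ones, including a vanished cysteine. Your identity score hardly notices, and you could easily announce a species difference.

So, before ranking anything, find a separately determined sequence for each gene, ideally from the same strain, or sequence source DNA yourself. Put both versions beside their relatives and walk along the alignment one residue at a time. Where they disagree, choose what the independent reads and conservation both support. For rhesus, that means ordering the resequenced version.

Now run both rhesus versions beside the others, with gL, equal total protein and serial dilutions, and compare normalised, unsaturated bands. How much will you gain? You have to measure that. A missing disulfide might explain the defect, but that is untested, and even correct sequences can express differently.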